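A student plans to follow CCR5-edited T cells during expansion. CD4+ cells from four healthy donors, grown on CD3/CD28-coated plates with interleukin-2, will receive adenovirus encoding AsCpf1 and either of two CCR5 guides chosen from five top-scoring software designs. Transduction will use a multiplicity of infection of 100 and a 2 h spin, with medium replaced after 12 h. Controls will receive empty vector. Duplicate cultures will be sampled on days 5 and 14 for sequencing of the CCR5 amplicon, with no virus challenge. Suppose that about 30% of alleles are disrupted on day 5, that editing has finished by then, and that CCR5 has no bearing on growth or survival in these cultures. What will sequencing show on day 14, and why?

If editing has finished and CCR5 is neutral, I expect each cell simply to pass its alleles to its daughters. The fraction can move only if something else makes edited cells grow differently, so I want to check what else they experience.

The coated plates and interleukin-2 can change CCR5 expression, and prolonged stimulation can kill some cells, but neither selects on CCR5 genotype, and I am reading DNA. The spin and medium change may cost some cells, but those losses come well before the first sample.

The adenovirus deserves more thought, because edited cells are the ones that took it up, and any lasting burden from the vector or AsCpf1 would let untransduced neighbours overtake them. Falling from 30% to 20% would require edited cells to lose nearly one doubling out of roughly five or six, a sustained handicap of about 15%. Assuming the usual replication-defective vector, I find that unlikely. Free virus is removed at 12 h, the acute stress comes in the first few days, and the episomal genomes dilute with division. Losing the vector does not undo an edit.

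Cutting could also leave damage, such as chromosome loss or an off-target lesion in neighbouring CCR2, which good software scores do not exclude. However, the temporary arrest during repair should be largely over by day 5, and seriously damaged cells should be a small minority. Alleles with large deletions usually fail to amplify on either day. I would allow a few percentage points for this at most.

I therefore expect about 30% disrupted alleles on day 14, with a broadly similar indel spectrum for each donor and guide, and only background in the empty-vector controls. The edits are inherited, no new ones are forming, and without an HIV challenge nothing enriches for cells lacking CCR5.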